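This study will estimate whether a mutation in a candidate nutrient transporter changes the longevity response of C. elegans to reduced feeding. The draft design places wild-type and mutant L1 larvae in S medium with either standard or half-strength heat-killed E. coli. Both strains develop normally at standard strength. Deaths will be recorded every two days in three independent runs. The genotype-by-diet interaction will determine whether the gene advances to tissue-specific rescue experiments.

The interaction is interpretable only if all four groups become adults. Halving heat-killed food can cause dauer arrest even when standard strength supports normal growth. Since dauers are long-lived, unequal arrest between strains could masquerade as a genetic effect on aging.

The design is therefore amended. Both strains will develop at standard strength, then be washed and randomized to diets as young adults. Food heating, storage and worm density will be fixed, and maturation will be verified for each batch.

Survival will run from allocation. We will fit a Cox model containing genotype, diet and their interaction, stratified by run, with a random effect for culture.

Restriction from L1 will be added only after a pilot, because the arrest threshold is poorly established. Each strain will receive 200, 100, 75, 50 and 25 percent rations, with matched live-food controls and daily staging for a week. Survival in 1 percent SDS will confirm dauers. A ration qualifies only if nearly all larvae of both strains mature. Occasional adults from arrested cultures will not be analyzed as a cohort.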